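Knocking out one function often takes another along, and the first then looks too important. Today's reading gave an example. Yeast lacking the adhesin Flo11 form smooth colonies and alter many genes, yet equally smooth colonies lacking a different wall protein alter few. Shape gets credited with changes that possibly reflect lost signalling.

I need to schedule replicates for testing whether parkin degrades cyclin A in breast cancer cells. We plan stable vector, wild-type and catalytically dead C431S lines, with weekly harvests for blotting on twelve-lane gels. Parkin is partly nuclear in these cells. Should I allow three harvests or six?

I also have just one disabling change, whose side effects would recur in every replicate. C431S is my Flo11 deletion, degradation my colony shape, and transcriptional repression the possible extra loss. Six harvests might only overstate degradation more precisely.

C431S impairs cyclin mRNA repression in glioblastoma, so I can't trust it to separate the activities here. Another substitution at that cysteine could share the fault. I'll first allow time to make intact parkin with an N-terminal nuclear export signal, verify its location and match wild-type levels. Then I'll start with three harvests, splitting each for RNA and protein. If the fusion lowers protein without repressing mRNA, the remaining weeks go to half-life measurements.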